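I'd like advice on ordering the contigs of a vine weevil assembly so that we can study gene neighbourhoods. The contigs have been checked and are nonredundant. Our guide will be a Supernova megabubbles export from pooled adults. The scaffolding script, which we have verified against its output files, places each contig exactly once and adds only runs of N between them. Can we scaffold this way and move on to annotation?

Yes, you can. The time to worry is when a scaffolding step is able to bring in guide sequence or use a contig repeatedly. With SSPACE-LongRead and a pooled megabubbles guide, clean contigs from one weevil species are known to yield scaffolds in which most BUSCO genes are falsely duplicated.

Your script uses every contig once and inserts nothing except gaps. However many versions of a locus the guide holds, there is no way for an extra copy to reach your assembly. You have no need to replace your contigs with a different reference.

Align the contigs to the guide, let the script order and orient them, and leave ambiguous joins unmade. Keep unplaced contigs in the final file. Since your question concerns neighbouring genes, look at the read support for any join on which a conclusion depends.

Record BUSCO scores and length before and after, as for any scaffolding run. The number of bases other than N should be unchanged. Then go ahead and annotate the scaffolds.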